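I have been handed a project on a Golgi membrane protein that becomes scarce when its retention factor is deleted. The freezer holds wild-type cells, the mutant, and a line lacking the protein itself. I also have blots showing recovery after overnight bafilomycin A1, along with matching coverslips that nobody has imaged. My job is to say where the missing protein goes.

What could those coverslips tell me? The drug raises Golgi pH too, and may stop the protein from leaving. Golgi staining would then show only where it was stranded. Recovery on the blot fits either blocked delivery or blocked digestion.

I need lysosomes from cells that never saw bafilomycin. I will give both genotypes a 24-hour dextran-coated magnetite pulse and a 24-hour chase, disrupt them without detergent, and collect lysosomes from postnuclear supernatants on a magnet, checking for Golgi and ER markers.

But efficient digestion could leave those lysosomes looking empty. Half my dishes must therefore get E64d, leupeptin and pepstatin A for their last 24 hours.

I will blot for intact protein and small fragments, using long exposures and normalizing to a lysosomal membrane protein. Microscopy alone could miss a digested epitope, though I will stain both sets, with the null line as background. A mutant excess with fragments, or one uncovered by inhibitors, would support delivery. Inhibitor responses differ between lines, so finding nothing would settle nothing.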